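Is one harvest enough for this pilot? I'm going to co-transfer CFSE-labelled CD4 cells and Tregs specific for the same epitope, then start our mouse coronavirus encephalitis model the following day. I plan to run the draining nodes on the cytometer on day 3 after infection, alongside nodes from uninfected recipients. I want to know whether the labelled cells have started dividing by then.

Yes. You would need consecutive days, plus spleen and brain, if you were judging suppression, because these Tregs make the day 3 node response look stronger while reducing responder numbers elsewhere. But you are asking whether division has begun, and one node harvest shows that directly.

Gate on live responders, excluding the transferred Tregs, and locate the undivided peak using your uninfected recipients. Successive halvings of CFSE intensity below that peak mean the cells have started dividing. Go ahead with day 3.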